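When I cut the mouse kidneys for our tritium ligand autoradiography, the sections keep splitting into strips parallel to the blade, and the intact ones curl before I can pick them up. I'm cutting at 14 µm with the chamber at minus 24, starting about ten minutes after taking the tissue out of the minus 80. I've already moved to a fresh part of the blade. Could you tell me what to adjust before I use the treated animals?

Your tissue is most likely too cold, which makes it brittle and causes cracks parallel to the blade. Set the chamber to about minus 17, along with the specimen head if it is cooled separately, and let the mounted kidney equilibrate for 30 to 45 minutes. Staying at 14 µm is fine.

For a quick test, hold a gloved thumb on a spare block's face for a few seconds, with the wheel locked and blade guarded. If the next few sections improve, temperature is the cause. Go a degree or two warmer if cracking persists, or colder if sections wrinkle or smear.

Warming should also reduce the curling. Make sure the anti-roll plate is clean, cold and parallel to the blade, projecting just beyond its edge, then cut slowly and steadily. Alternatively, guide the leading edge with a chilled brush, leaving a small rim of OCT to hold. Thaw-mount promptly onto a room-temperature charged slide.

If strips persist, tighten the blade and chuck clamps, check that the tissue is firmly attached, and reset the clearance angle to the holder's recommended value. Cracks already visible in the block suggest freezing damage, so try another kidney. Avoid fixing the tissue to improve cutting, as that can alter binding.

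Move to the treated animals once a spare gives ten good consecutive sections.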